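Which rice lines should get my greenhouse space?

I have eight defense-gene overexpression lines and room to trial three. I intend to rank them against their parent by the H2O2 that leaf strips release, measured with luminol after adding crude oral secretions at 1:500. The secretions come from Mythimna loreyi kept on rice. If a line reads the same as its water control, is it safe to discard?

No, you could throw away a responsive line. Those secretions cut the light from luminol even at 1:500, and they do it with no plant material present. Your treated wells would be dimmed while your water wells would not, so matching readings don't demonstrate matching peroxide.

Change the stimulus before you screen. Dialyze a pool of secretions using a 3.5 kDa membrane and keep what stays in the bag. Let strips from every line and the parent rest in sterile water, then read them before adding anything. Treat with the bag contents at 1:100 final, keep water-treated strips for each genotype, and take readings one, three and five hours later.

This setup separates rice engineered to be highly responsive from ordinary rice, which gives less H2O2, so it suits your question. Your parent may not show a clear burst. Also, the ranking will describe responses to the large molecules in the secretions, because possible small triggers leave during dialysis.

Award the greenhouse places using those five-hour curves, with each line compared against its own water control and the parent.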